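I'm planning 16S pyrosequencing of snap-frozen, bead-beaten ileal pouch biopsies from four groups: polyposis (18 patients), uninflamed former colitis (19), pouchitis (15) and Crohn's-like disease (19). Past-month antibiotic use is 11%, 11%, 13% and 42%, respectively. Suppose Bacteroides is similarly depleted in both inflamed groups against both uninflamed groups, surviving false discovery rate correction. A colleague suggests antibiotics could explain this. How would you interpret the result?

Antibiotics can certainly shift Bacteroides, so the question is whether exposure follows the pattern of depletion. Your percentages correspond to two recent users in each of the polyposis, uninflamed colitis and pouchitis groups, and eight in the Crohn's-like group. If those courses were driving the result, the Crohn's-like group should stand apart while pouchitis resembled the uninflamed groups.

Instead, pouchitis shows a similar depletion with essentially the same exposure as the controls, and 13 of its 15 patients took no antibiotics that month. Tripling the exposure in the Crohn's-like group also brings no evident extra depletion. Antibiotics might affect the exact estimate in that group, and you can show this by repeating the comparison among non-users, but they cannot account for the shared pattern.

I would interpret the result as a lower relative abundance of mucosal Bacteroides associated with pouch inflammation in both its forms. The design leaves open whether depletion precedes or follows inflammation, but the imbalance in recent antibiotic use does not explain it.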